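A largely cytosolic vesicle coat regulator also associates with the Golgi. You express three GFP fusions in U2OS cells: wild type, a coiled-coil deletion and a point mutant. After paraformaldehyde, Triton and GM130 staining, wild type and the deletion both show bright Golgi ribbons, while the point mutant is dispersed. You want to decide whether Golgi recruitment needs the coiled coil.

**1. Does the bright ribbon show that the coiled coil is dispensable?**

No. Processing can remove soluble protein, leaving a small bound remnant conspicuous even when most targeting is gone. The deletion is detectable at the Golgi after fixation, but its targeting efficiency is unresolved.

**2. Does the dispersed mutant validate the assay?**

No. Equally defective constructs can look different once fixed, and processing can also erase real targeting. Findings differ among labs, so view each construct both alive and processed.

**3. Which measurement answers the question?**

Image living cells at 37°C with matched, near-endogenous expression and an independent Golgi label. Capture the dim cytosol without saturating the ribbon. Mask the Golgi from the marker alone, starting at its image mean plus five standard deviations. Subtract background and calculate 100 × summed GFP in the mask / summed whole-cell GFP. Measure 20–30 cells per construct across independent transfections. Compare with wild type, whose share may be small, and with free GFP. A fall toward free GFP means efficient recruitment needs the coiled coil.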